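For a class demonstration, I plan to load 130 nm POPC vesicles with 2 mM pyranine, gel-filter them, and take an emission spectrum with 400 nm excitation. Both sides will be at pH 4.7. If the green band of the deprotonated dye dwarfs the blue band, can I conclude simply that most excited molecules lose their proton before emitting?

The usual objection is that the dye was deprotonated already, but your pH is over two units below its trapped pKa of about 7.1.

A subtler issue is the abundance of nearby surface, whose many weak contacts can detain a solute. Empty streptavidin-agarose beads hold the growth factor FGF1, for instance, exaggerating receptor binding. Your membrane probably interacts with pyranine too, and you should expect transfer at about 5 ns⁻¹ instead of the bulk 9.

To change your answer, though, transfer would have to become about as slow as the excited state's decay, roughly 0.2 ns⁻¹. Either rate beats that more than twentyfold. You are claiming neither a bulk-like rate nor anything about surface transfer, which would take a tethered probe. Record the spectrum as planned, and if green dominates, draw your conclusion.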